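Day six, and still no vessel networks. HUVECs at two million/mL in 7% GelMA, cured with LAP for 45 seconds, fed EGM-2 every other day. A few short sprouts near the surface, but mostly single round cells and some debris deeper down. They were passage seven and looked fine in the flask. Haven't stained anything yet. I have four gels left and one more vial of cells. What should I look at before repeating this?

My best bet is that the gel is too dense and the HUVECs lack supporting cells. On their own in well-cured 7% GelMA, they often stay round and gradually die, sprouting only near the surface where they can move.

First, run live/dead on one gel, cut through the middle before staining so that dye reaches the core. Live, round cells throughout point to a restrictive matrix. A live rim around a dead core suggests poor oxygen or nutrient supply, especially in gels much over 1 mm thick, although the surface also cures more softly. Widespread death could mean either curing injury or gradual loss, which a day-one stain in the repeat will help separate. Fix a second gel for phalloidin and DAPI, since brightfield misses fine connections. You could give the last two 50 ng/mL VEGF daily, but I wouldn't expect a rescue.

For the repeat, use 4 to 5% GelMA, ideally with low to moderate methacrylation, cast about 0.5 mm thick. With 0.05 to 0.1% LAP, try 10, 20 and 30 seconds on cell-free gels and choose the shortest cure that survives overnight at 37 °C. Seed four to five million HUVECs/mL with one to two million fibroblasts or mesenchymal stromal cells/mL, which supply the signals that stabilize networks. Feed EGM-2 daily and look for cords by days three to five. If you can't get support cells, added VEGF and fibroblast-conditioned medium may help, but networks tend to regress.

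Check the passage of your last vial, because HUVECs can look healthy at passage seven yet form networks poorly. Passages three to five are safer. If it's early, expand it and freeze some back; if it's equally old, order younger cells.

Include the same cell mix in 2.5 mg/mL fibrin as a positive control. Networks only in fibrin implicate the GelMA, while failure in both implicates the cells or medium. Fibrin is also your best fallback.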